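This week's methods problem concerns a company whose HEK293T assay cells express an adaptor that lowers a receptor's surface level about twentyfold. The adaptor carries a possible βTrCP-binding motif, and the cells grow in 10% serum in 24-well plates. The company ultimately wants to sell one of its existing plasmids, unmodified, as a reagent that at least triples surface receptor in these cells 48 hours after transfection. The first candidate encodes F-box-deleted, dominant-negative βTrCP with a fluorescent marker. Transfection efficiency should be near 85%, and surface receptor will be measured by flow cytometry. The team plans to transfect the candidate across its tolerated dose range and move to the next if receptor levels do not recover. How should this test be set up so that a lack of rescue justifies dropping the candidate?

The decision is whether this plasmid, as it stands, triples surface receptor in these cells at 48 hours. A negative result would mislead only if the test missed an effect that a customer could obtain.

Untransfected cells could dilute the response, but not by much. At 85% efficiency, transfected cells need a rise of (3 − 0.15)/0.85, or about 3.4-fold, to triple the population mean. That is well within the twentyfold suppression available to reverse.

The dominant negative might be too weakly expressed to outcompete endogenous βTrCP, or the receptor might return too slowly. The motif might be nonfunctional, or the adaptor might retain the receptor inside the cell even when degradation is blocked. These possibilities would matter greatly to a claim that βTrCP is uninvolved. However, the plasmid cannot be modified, the deadline is fixed, and the whole tolerated dose range is being tested, so each is simply a way for the product to fail. Showing stabilisation of a known βTrCP substrate, or knocking down βTrCP, would not change the decision. Rescue that requires a toxic dose is likewise of no commercial use.

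What remains is a failed transfection or a measurement unable to see recovery. The fluorescent marker already reports the first. The second could arise if harvesting cleaved the receptor's epitope or staining failed, and either would make an effective plasmid look inert.

The team should therefore run the planned titration in the usual serum and plate format, against a marker-only vector at equal total DNA, in independent replicate transfections. The deciding measurement is background-corrected surface signal across all live single cells at 48 hours. Two checks make a negative result count: the marker should confirm delivery near the expected efficiency, and receptor-positive cells lacking the adaptor, harvested and stained identically, should show the expected high signal.

If both hold and the confidence interval stays below threefold at every tolerated dose, the candidate can be dropped with high confidence and no mechanistic follow-up. With only a possible motif to support it, failure is somewhat more likely than success.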